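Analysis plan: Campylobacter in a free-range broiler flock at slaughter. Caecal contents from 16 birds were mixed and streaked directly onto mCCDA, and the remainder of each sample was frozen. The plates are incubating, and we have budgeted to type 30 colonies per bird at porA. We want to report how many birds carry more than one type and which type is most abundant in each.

Both outcomes will come from deep amplicon sequencing. Picks often miss abundant types growing on the same plate, and even without enrichment, 30 matching colonies can belong to a type making up only a fifth of direct reads.

1. After picking, we will sweep all growth from each plate, including confluent areas.
2. We will extract DNA from sweeps and bead-beaten frozen contents, initially diluting tenfold against inhibition.
3. We will amplify the porA short variable region in triplicate with a high-fidelity polymerase, alongside blanks and a known mixture, and sequence deeply.
4. We will infer exact variants, allowing length differences, and discard chimeras, sequences with stop codons and variants totalling ten reads or fewer.
5. Once rarefaction curves plateau, we will subsample to equal depth.

Direct reads will estimate abundance, subject to PCR bias, while sweeps will show what grew. Matching picks will be reported only as one type detected among 30 colonies. Evidence on picking bias comes from few flocks, so we will tabulate picks against reads for every bird.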